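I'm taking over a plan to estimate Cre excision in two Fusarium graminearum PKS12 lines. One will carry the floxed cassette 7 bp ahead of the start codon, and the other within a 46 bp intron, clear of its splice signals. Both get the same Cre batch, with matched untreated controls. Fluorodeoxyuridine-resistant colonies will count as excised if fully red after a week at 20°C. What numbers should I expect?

Spontaneous drug resistance doesn't trouble me much, since the untreated controls will reveal that background.

I'm less comfortable about inferring a DNA event from a function that has to recover around a residue. The same residue can be trivial in one location and disruptive in another, especially inside something short that the cell has to cut precisely. A functional score then mixes up how often the event happened with how well its product works.

Both lines will keep 34 bp of loxP. In the intron, that is a large addition, and a hairpin might hamper splicing, although this remains a guess. I expect similar true excision, around nine in ten resistant colonies, but fewer fully red colonies from the intron line. I'd be tempted to conclude that Cre reaches that site poorly.

So I'll treat colour recovery as dependent on position: the cassette blocks pigment at both sites, but the intronic scar can impair the gene substantially while the upstream one barely shows. Since other groups get mixed results, I need to establish this in our hands. I'll genotype pale and red colonies using two flanking primers and one cassette primer, then compare confirmed excisants with wild type and their parents from equal inocula. That will fix the scoring day and threshold. For anything needing full restoration, the upstream line is my first choice.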